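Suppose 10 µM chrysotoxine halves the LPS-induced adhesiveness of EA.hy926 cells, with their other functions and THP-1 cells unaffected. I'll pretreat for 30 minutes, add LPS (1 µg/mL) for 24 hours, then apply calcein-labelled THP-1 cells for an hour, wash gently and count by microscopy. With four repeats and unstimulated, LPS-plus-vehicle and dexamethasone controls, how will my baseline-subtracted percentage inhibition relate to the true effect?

I'm using attached THP-1 cells as a measure of endothelial adhesiveness, so I need the count to rise roughly in proportion to it. If unstimulated wells hold 100 cells per field and LPS wells hold 300, halving the induced component gives 200. My baseline-subtracted inhibition is then (300 − 200)/(300 − 100), or 50%, although the raw count falls by only a third.

Could toxicity mimic that? Losing endothelium or killing monocytes would lower the count, but it would take substantial loss to produce such a drop. I have stipulated that other endothelial functions and the THP-1 cells are unaffected, which excludes this explanation. I can also see whether the monolayer is intact while counting.

I also wonder about LPS carrying over into the adhesion hour. It could activate the THP-1 cells and add adhesion that chrysotoxine doesn't inhibit. Taking my illustrative numbers, a 30% boost in both LPS groups would give 390 and 260, lowering apparent inhibition to about 45%. Even a doubling would give 40%. That is a modest bias, and the usual step of rinsing the monolayer and adding the monocytes in fresh medium largely removes it, so I'll make that explicit.

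Finally, the count could saturate if nearly all the added monocytes stuck or covered the surface, making inhibition look smaller. With an ordinary excess of cells and the moderate response I expect from EA.hy926, that seems unlikely. Constant background attachment cancels in the subtraction, and modest differences in calcein brightness hardly matter when I count cells.

I therefore expect about 50% inhibition, a fair estimate of the true effect on LPS-induced adhesiveness. I'll calculate it within each repeat as 100 × (LPS plus vehicle − LPS plus chrysotoxine)/(LPS plus vehicle − unstimulated). A weak LPS response would make that estimate noisier, but I see no reason to expect a substantial systematic error.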